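Bright wells seem to say that a drug has failed to kill the fluorescent parasites inside macrophages. With some flavonols, I now learn, that reading is too quick. Treatment itself adds light that survives washing, probably from compound lodged in the cells.

Silk and tissue gels can mislead in reverse. Crosslinks should increase their fluorescence, but the reagents that form them also fade the tissue, possibly by oxidation, so the reaction is underestimated. In neither case does the background stay put upon treatment.

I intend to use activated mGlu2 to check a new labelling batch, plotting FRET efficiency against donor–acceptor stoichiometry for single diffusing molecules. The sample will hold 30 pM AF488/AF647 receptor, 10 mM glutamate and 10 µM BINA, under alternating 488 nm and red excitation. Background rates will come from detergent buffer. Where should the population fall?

My correction also assumes that dosing leaves the baseline alone, and any shift will be charged to the labels. BINA resembles the flavonols more than the gel reagents, since it adds counts at 488 nm, probably by fluorescence. In the donor channel these would push efficiency down and stoichiometry up, by an unknown amount. I could reject a good batch as short of acceptor.

A better blank would correct the shift but leave weak bursts drowned. I'll reserve 10 µM for green-excited donors and use 1 µM BINA, enough with saturating glutamate to reorient mGlu2 fully while bursts remain discernible. Each channel's background will come from buffer containing both ligands.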